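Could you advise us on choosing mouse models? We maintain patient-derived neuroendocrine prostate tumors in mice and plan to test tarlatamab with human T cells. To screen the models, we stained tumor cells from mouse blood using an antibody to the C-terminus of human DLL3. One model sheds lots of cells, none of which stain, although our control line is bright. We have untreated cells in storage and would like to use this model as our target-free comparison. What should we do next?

Ordinarily one would accept that model as negative, but your antibody reads the cytoplasmic tail. Splicing might alter that tail and spare tarlatamab's extracellular site, so your comparison tumors could respond. Your control line would give no warning. The evidence is slight and comes from lung cancer, so check directly.

Record "cytoplasmic epitope not detected." Stain stored, unpermeabilized cells for the extracellular domain, and sequence the tail-encoding RNA beside your bright line. Surface staining with altered splicing disqualifies the model. Call it DLL3-low only if both stains are negative and transcript is scarce.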